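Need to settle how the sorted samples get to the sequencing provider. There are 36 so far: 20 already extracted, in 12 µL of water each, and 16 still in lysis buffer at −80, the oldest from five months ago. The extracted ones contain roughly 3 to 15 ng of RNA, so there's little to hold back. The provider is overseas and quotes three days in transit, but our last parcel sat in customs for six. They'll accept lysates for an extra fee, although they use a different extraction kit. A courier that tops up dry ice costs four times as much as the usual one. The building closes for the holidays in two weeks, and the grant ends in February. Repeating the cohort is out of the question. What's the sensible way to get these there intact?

Extract the remaining 16 yourself with the same kit, then send the RNA with the courier that tops up dry ice. A second kit would add a batch effect, and the courier premium is small against an irreplaceable cohort. Five months in lysis buffer at −80 should be fine.

- Extract this week, and check 1 µL of each sample on a Bioanalyzer Pico chip or equivalent for a baseline.
- Ship next Monday or Tuesday, after confirming the provider's holiday hours and that top-ups continue during customs holds.
- Use sealed low-bind tubes, boxed and bagged, in a thick, vented shipper with 15 to 20 kg of dry ice, labelled UN1845.
- Have the provider check the customs paperwork and any permits first. Describe the contents as purified, non-infectious RNA for research, and name the species.
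- Don't divide these small samples. If you can afford two parcels, balance the experimental groups between them and have all libraries prepared together.

If you miss that window, keep everything in an alarmed −80 and ship in early January, rather than risk a holiday customs hold. Ask your grants office now whether the work must be completed or only invoiced by February, and book the provider's slot accordingly.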